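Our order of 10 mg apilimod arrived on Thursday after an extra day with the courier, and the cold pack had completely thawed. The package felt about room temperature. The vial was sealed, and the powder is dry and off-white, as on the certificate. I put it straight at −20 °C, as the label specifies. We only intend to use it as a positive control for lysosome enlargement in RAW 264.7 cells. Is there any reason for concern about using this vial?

No, go ahead and use it. Apilimod is a stable small molecule as a dry solid, and an extra day at room temperature in a sealed vial is no cause for concern. The −20 °C instruction is for long-term storage.

When you're ready to set it up:

1. Let the vial reach room temperature before opening so that moisture doesn't condense on the powder, and tap or spin the contents down.
2. Make a 10 mM stock in dry DMSO. For 10 mg of free base, that takes about 2.39 mL. Check the molecular weight on your vial, because the mesylate salt needs a smaller volume.
3. Freeze small aliquots, preferably at −80 °C for long storage. A 100 µM working stock in DMSO is handy, since a 1:1,000 dilution gives 100 nM.
4. Treat the cells with 100 nM for one to two hours alongside 0.1% DMSO. You should see obvious clear vacuoles by phase contrast.

RAW 264.7 cells can have some vacuoles at baseline, especially when activated or overgrown, so a subconfluent culture will give you the cleanest comparison.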